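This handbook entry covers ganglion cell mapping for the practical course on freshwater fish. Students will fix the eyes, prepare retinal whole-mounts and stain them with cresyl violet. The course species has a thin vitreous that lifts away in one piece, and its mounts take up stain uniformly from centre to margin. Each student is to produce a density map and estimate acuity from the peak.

Density maps come from counts of stained cells, so faint areas, which can accompany clinging vitreous in thick-vitreous fish, make them unreliable. Here the vitreous comes away whole and staining is uniform, so ordinary counting applies.

1. Count about 200 sites, aiming for a coefficient of error below 0.1, to obtain adequate precision.
2. Resample the peak at half the grid size, because narrow peaks are easily missed.
3. Treat displaced amacrine cells consistently, so that maps are comparable.
4. Report the map and acuity without extra clearing or paired preparations.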